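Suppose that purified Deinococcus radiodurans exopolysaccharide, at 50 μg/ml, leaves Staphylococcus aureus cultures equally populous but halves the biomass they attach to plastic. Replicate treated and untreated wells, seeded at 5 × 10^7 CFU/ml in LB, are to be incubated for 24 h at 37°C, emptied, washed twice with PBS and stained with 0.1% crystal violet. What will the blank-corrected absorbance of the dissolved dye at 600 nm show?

The treated wells will give about half the blank-corrected absorbance of the untreated wells. If the controls read 1.2, for example, the treated wells should read near 0.6. The absolute values will depend on the strain, the plastic and the volume used to dissolve the dye.

Crystal violet is a positively charged dye that binds bacterial cells and negatively charged components of their matrix. Emptying the wells and washing twice with PBS removes suspended and loosely settled bacteria, leaving the attached biofilm to take up the stain. Once excess dye is rinsed away and the bound dye is dissolved, absorbance at 600 nm, close to the dye's peak near 590 nm, is approximately proportional to attached biomass within the reader's linear range. Subtracting the blank removes the contribution of the plate and of dye held by the plastic itself. Half the biomass therefore gives about half the signal.

Weaker staining can also result when a treatment kills bacteria or slows their growth, since the dye cannot reveal why less material is attached. For that to explain this result, the treated cultures would have to contain fewer bacteria. Here they start from the same inoculum and are equally populous with or without the exopolysaccharide, so a shortage of cells does not account for the difference. The bacteria are present, but a smaller share of them stays on the plastic, and the rest leave with the medium and washes.

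The treated wells will look visibly paler, and their roughly 50% lower absorbance will reflect a true inhibition of biofilm formation at 50 μg/ml.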